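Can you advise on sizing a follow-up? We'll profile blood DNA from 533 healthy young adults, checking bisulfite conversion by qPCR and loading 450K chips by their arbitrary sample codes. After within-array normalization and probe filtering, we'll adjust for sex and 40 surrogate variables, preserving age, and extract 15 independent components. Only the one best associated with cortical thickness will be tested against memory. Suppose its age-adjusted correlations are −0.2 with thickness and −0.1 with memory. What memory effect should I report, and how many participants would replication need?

Let's follow the DNA and ask what else each step does. Bisulfite fragments it as well as converting it, while chips and their row positions add signal offsets that within-array normalization won't fully remove. To fake our result, these must also track memory. Arbitrary codes give them no reason to, and probe filtering and the surrogate variables should remove much of that variation. The surrogates may remove some biology too, but that is part of the measure we will replicate.

Does choosing the best of 15 inflate the effect? We chose on thickness, so memory inherits that bias only through its correlation with thickness. At about 4.6 standard errors, −0.2 is well beyond the usual best of 15 chance results. Even an inflation of 0.03, with a rough thickness–memory correlation of 0.2, would pass on only 0.006.

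We therefore report r = −0.10, with a 95% interval of about −0.18 to −0.02, explaining 1% of the variance and needing no selection discount. Replication with fixed component weights needs about 780 participants for 80% power, or 1,050 for 90%, at a two-sided 5% level. If we want cover for a true magnitude of 0.07, we need about 1,600 for 80%.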